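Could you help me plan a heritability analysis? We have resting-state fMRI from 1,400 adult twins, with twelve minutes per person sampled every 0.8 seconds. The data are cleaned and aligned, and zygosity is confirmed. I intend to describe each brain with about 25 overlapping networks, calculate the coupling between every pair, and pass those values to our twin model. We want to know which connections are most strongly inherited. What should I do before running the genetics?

Settle the number of modes first, because your twin model cannot tell whether an edge is real. A broad network contains parts with different time courses. Forcing them into one signal probably creates false edges that differ between people, which could distort your heritability estimates.

Use stochastic PROFUMO (sPROFUMO). With 100–150 modes, it retains broad networks while adding overlapping modes for their parts. In large cohorts, connectivity becomes sparser and much more alike across participants, even from brief scans.

1. Smooth to about 5 mm FWHM and fit 25, 100 and 150 modes.
2. Count the non-empty, non-artefactual modes in the group and in individuals. Classic PROFUMO may leave only about 40, and changing version is no guarantee. A large sample, uniform smoothness across cortex and subcortex, and skipping subject-level SVD reduction are also thought to help.
3. Correlate individual maps with group maps. Suspect noise below 0.1 and reversion to the prior above 0.99.
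4. Match maps one to one with the 25-mode reference. Retain matched (primary) modes, unmatched (secondary) modes and all their edges.
5. Estimate Tikhonov-regularised partial correlations, starting at 0.01. Transform with z = atanh(r) and correlate upper triangles between unrelated participants.
6. Look for merged signals by weighting the data with a coarse map, reducing to five components through subject and then group PCA, and running temporal ICA on the concatenated series. See which fit matches each component best, remembering that larger fits offer more candidates.
7. Repeat with the other coarse time courses regressed out. A swing toward the coarse fit suggests that secondary modes carry shared activity.
8. Select dimensionality by cross-validated prediction of a trait outside your analysis, keeping twins in the same fold.

Shrinkage toward the group prior may explain some of the agreement. Before estimating heritability, rebuild the edges from time courses regressed without that prior, and confirm that half-scans still identify their owners.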